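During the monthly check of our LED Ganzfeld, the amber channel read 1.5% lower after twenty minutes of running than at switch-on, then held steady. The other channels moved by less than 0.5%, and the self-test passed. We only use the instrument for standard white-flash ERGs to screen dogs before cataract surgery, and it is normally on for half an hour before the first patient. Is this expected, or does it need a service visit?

This is expected, and it doesn't need a service visit. LEDs lose a little output as they warm up, and amber ones are usually more temperature sensitive than blue or green. A small drop that levels off, with the other channels steady and the self-test passing, is ordinary warm-up behavior.

A change of 1.5% is less than 0.01 log unit, far smaller than anything you could detect against the variation from electrode placement, pupil size or sedation. If your white flash is mixed from the colored channels, amber supplies only part of it, and if it comes from separate white LEDs, amber doesn't contribute at all. Either way, your half hour of warm-up already covers the settling period.

Note the result in the log and carry on screening. For future monthly checks, take the reading after the same thirty minutes, with the meter in the same position, so that warm-up isn't mistaken for long-term drift. I'd call for service only if the output stopped settling, the warm readings fell month after month or went outside the manufacturer's tolerance, or the self-test failed.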